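A bright tag and a band of the right size can persuade you that a zinc-finger protein is ready to use. Many such preparations nevertheless recover no recognizable sequence in DNA-binding selections. Why they fail is unknown, and only the selection identifies the good ones.

Similarly, antiviral particles that work by carrying an interfering RNA can be plentiful in a batch that suppresses infection poorly, probably because particles without that RNA are counted too. Both checks establish that material exists while leaving a further requirement untested.

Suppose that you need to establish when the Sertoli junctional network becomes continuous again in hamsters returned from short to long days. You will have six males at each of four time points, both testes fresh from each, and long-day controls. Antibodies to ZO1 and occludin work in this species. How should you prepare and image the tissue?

Recovery requires proteins both to return and to connect, and evidence of the first can precede the second. Basal staining, like the band or the particle count, could thus declare success too soon. In mouse cross-sections, ZO1 and occludin can colocalize even when the mesh is fragmented, because it is seen edge-on. Suspect this in hamsters, and judge continuity from whole-mount surface views, starting with these mouse conditions.

1. Tease out tubules, treat with 1 mg/ml collagenase for 5 minutes at room temperature, and wash.
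2. Fix for 5 hours at 4°C in 1% paraformaldehyde in PBS with 2 mM CaCl₂.
3. Wash, permeabilize, block and stain for ZO1.
4. Project confocal stacks of the near wall only.
5. Confirm connected outlines in long-day controls, then score several regions per recovering animal.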